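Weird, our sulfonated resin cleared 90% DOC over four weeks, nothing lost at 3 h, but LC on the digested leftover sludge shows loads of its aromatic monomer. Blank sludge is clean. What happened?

Most likely the resin or its fragments accumulated in the sludge, and your digestion released the monomer. The three-hour sample only excludes fast adsorption of the starting material, so that 90% is removal and doesn't establish biodegradation.

1. Microbes may have eaten the easier segments, leaving aromatic fragments that sorbed or precipitated.
2. Intact resin may have slowly sorbed or precipitated, for example with calcium.

Digest a known amount of resin spiked into blank sludge, then use that yield to calculate how much of your dose remains. Also run an undigested extract, where little free monomer would suggest it was bound in polymer or fragments.

To separate the two causes, repeat at the same sludge loading with a poisoned sludge control, measuring DOC and either oxygen uptake or CO2 in the same vessels. Similar DOC loss in that control indicates physical removal, but little loss doesn't exclude sorption, since the fragments may only form with live sludge. Base any biodegradation claim on the oxygen or CO2 figure.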